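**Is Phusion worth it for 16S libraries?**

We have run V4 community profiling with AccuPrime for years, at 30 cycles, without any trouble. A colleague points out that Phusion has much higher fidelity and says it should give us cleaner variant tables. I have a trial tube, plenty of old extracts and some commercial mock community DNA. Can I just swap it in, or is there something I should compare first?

**Best answer**

Most people would compare raw mismatch rates and adopt the enzyme with the lower one. Phusion may well win that contest, but denoising removes around 90% of base errors, so little of the advantage reaches your table.

The bigger risk is chimeras, which form when a partly extended strand anneals to a related template and gets finished there. Fidelity will not tell you how often that happens. Your swap could halve raw errors while giving you several times as many chimeras, and your software will miss a good share of them.

Here is how to find out before committing.

1. Run the mock and some representative extracts with both enzymes at 30 cycles and at a couple of lower settings. Record yields and sequence the products.
2. Use the mock's reference sequences to enumerate all possible two-parent chimeras.
3. Mark a mock read as chimeric when its best chimera match has at least three fewer differences than its best single-reference match. Divide marked reads by total reads and multiply by 100. Give this number the most attention.
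4. Work out base error rates from the unmarked reads, with and without denoising.
5. Put the same mock reads through your normal chimera caller and count how many marked reads it finds. Its removal percentage alone can look reassuring simply because detection is poor.
6. Decide on chimeras, denoised errors and usable yield together. Extra cycles add both kinds of artefact, so stop as soon as you have enough product. Reset your quality baseline if the protocol changes.

If you want another candidate, KAPA HiFi is worth trying for low chimera formation, though it can give low yields and plenty of primer dimer. Staying with AccuPrime is also reasonable. Brand advice rests on limited evidence that does not separate enzymes from their buffers and cycling conditions, so let your own mock decide.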